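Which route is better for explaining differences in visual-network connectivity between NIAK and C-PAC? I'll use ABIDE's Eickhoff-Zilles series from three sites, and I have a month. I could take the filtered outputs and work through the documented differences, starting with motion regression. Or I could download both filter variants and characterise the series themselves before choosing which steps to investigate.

Best answer: The first route draws all its suspects from the documentation. With other people's outputs, that list can be incomplete, because a step described as done may not have been. No amount of ranking will find a difference that isn't listed.

Your pair has one. ABIDE's C-PAC series really are band-passed, but NIAK's "filtered" series equal its unfiltered ones. You could spend the month tuning motion regressors to explain a gap that partly reflects filtering.

Take the second route. For each subject, compute the maximum absolute difference between variants, which is zero when the option changes nothing. Use each site's repetition time to draw spectra, and judge filtering by the 0.1 Hz cutoff, as detrending alone can empty the lowest frequencies. Then convert correlations with z = arctanh(r), and measure the paired gap twice, once with the "filtered" files and once with both pipelines unfiltered. Filtering plausibly accounts for a few hundredths in z. Spend the remaining weeks on the gap that survives.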